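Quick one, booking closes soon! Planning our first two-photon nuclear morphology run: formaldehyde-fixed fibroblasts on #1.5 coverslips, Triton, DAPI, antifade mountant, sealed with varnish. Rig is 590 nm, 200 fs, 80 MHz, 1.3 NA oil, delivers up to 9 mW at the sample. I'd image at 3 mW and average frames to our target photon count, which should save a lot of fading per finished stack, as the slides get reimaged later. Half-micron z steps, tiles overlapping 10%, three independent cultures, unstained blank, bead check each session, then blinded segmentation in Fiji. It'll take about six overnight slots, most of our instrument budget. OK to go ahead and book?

The saving depends on how much DAPI you destroy for each photon collected. Two-photon signal scales with power squared, so 3 mW gives roughly a ninth of the signal rate at 9 mW and needs roughly nine times the exposure. If bleaching also scales with power squared, both settings produce the same fading per finished stack. You only gain if bleaching rises more steeply than signal.

That can happen when an excited molecule absorbs another photon and breaks down, so your expectation is reasonable. However, it is not assured for DNA-bound DAPI in antifade at 590 nm. If damage mostly follows ordinary excitation, or the extra absorption step is already saturated at 3 mW, lowering the power buys little. You could then spend six nights on scanning that would take roughly one at full power, apart from stage movements and other overheads. Neither the blank nor the beads would reveal this.

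The other concerns look smaller. DAPI should be excitable at this wavelength, and your blank will show any ultraviolet-type autofluorescence from the cells. Half-micron steps are adequate for overall nuclear shape, though coarse for fine detail. Tile overlaps receive extra exposure, but that is a limited area and depends on the same bleaching behaviour. Long averaging allows more drift, although sealed, fixed slides are fairly forgiving.

I would make one change: book a short pilot before committing the six nights. On a spare slide, image fresh fields at 3, 6 and 9 mW to the same photon count, then compare the fading using identical low-power images taken before and after. Book the long run if 3 mW clearly preserves more signal, and otherwise use the highest power that fades no worse. I am confident about the time penalty, but unsure that you would get the protection you are paying for.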